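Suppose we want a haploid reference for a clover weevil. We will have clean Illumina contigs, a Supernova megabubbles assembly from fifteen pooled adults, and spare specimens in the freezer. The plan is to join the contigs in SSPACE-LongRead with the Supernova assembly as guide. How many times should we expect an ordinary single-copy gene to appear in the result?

The usual reasoning says once, since the contigs are clean, but it overlooks the guide. Each adult carries two haplotypes, and megabubbles writes alternatives into one file, so one locus can appear repeatedly. Scaffolding with that file can falsely duplicate most BUSCO genes, probably by installing alternatives as separate loci.

A haploid reference needs each locus once. Therefore sequence one adult, export pseudohap2, and adopt one pseudo-haplotype as the assembly. Leftover alleles repeat genes, split reads and add length, so check for duplicated BUSCOs, half-depth regions and length above that adult's k-mer estimate. Run Purge Haplotigs if indicated, and recheck after any scaffolding.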